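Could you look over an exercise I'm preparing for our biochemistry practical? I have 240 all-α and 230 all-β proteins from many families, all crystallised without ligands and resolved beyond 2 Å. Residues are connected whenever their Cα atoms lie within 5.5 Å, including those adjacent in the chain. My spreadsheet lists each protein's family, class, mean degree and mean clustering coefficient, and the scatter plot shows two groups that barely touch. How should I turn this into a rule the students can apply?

Most people would start with logistic regression on the two columns, and here that is right. Trouble arises when contacts extend to 7–8.5 Å, filling both folds with triangles, or shrink to 5.0 Å, leaving mostly backbone. Your 5.5 Å graphs already fall in the narrow interval where the classes differ, so they need no rebuilding. Hold out whole families, fit on the rest, and call a protein all-α when its fitted probability of that class exceeds one half. Give the students each class's held-out accuracy, and tell them the rule excludes mixed folds.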